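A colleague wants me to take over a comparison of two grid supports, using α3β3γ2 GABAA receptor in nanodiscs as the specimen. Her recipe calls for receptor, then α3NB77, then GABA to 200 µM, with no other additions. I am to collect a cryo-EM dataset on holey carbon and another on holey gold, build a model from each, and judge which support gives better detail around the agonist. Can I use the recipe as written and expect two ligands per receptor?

Seeing a nanobody listed ahead of GABA makes me check its name. With the potentiator α3NB83, that order leaves one of this receptor's pockets closed and lacking visible agonist, on the β subunit the nanobody contacts. The favored explanation is a lid that shuts before GABA gets in, though bound ligand that resolves badly is still possible. In a comparison like mine, I might have blamed such a pocket on the grids.

But her recipe uses α3NB77, the silent binder, and contains no potentiator. With that nanobody alone and saturating GABA, both pockets should be filled as usual. Reversing the additions or measuring radiolabeled GABA binding in each order would spend protein on a problem this sample does not have.

That leaves an ordinary job:

1. I will make one batch according to her recipe and use it for both supports, so that differences in preparation do not confuse the comparison.
2. I will freeze the grids in one session and choose areas with similar ice thickness.
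3. I will collect at the same magnification, dose and defocus range, and process both datasets in the same way, using the nanobody to help alignment.
4. I will reconstruct from equal numbers of particles, so that a larger dataset does not pass for a better support.
5. I will look at both agonist pockets in each map, as I would with any ligand, fit GABA into the density, and refine with identical restraints.
6. I will compare local resolution, side-chain detail and ligand fit around the two sites. If one map is blurry there, I will examine motion, ice and particle orientations, which are the things this comparison is meant to probe.

I am keeping her recipe unchanged and booking the microscope with two GABA molecules per receptor as my expectation.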